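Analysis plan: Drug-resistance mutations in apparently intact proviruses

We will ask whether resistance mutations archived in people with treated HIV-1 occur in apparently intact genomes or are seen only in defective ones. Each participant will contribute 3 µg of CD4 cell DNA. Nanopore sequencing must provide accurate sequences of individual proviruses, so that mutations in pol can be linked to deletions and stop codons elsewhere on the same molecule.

This linkage depends on recovering full-length molecules among deleted ones. We will amplify them together, because long products persist under the schedule below and size fractionation would consume limited DNA.

Six 500 ng reactions per participant will each receive six pre-amplification cycles with LongAmp Taq, a cleanup, two nested cycles adding unique molecular identifiers to both ends, and another cleanup. Universal-primer amplification will then proceed as four rounds of ten cycles, with ten-minute extensions at 65°C. Rounds will be separated by 1.0× bead purification and transfer of 10 µl from a 30 µl eluate to new mix. This provides sufficient sequencing input, including products up to 10 kb.

We will remove chimeric identifier pairs, build consensuses from at least 15 reads, and merge similarly sized sequences exceeding 99.5% identity, inspecting resistance positions first because this rule can combine close relatives. Only about a tenth of input copies will be recovered, so a missing mutation will be recorded as undetected. For each mutation found, we will report whether it occurs in an apparently intact genome, a defective genome, or both.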